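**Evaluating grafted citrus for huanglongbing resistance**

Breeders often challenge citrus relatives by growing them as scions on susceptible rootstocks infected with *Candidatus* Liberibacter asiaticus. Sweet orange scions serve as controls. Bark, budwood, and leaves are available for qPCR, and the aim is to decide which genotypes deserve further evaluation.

Base the decision on leaves, transmission, and regrowth. Stems overstate susceptibility, probably because they receive bacteria from below and retain DNA from dead cells. In apparently resistant scions, positive bark is common near the union and occurs less often at the tip, occasionally at control levels. Never discard on stem Ct alone.

After verifying rootstock infection, sample midribs and young flush repeatedly, preferably over two years. Initially, read Ct up to 34 as positive, 34–36 as suspect, and higher values as negative. Graft two apical budwood pieces, each 3–5 cm long, onto healthy sweet orange, and check recipient leaves at 12 and 24 months. Failed grafts count as missing data. Last, head scions back to 5 cm above the union and test the new foliage after 30 days.

Remove genotypes showing reproducible leaf infection or control-like transmission. Retain those passing all three tests while controls become positive, noting any bacterial DNA in stems. The supporting evidence is narrow and comes from greenhouse plants, so continue monitoring and assess field resistance separately.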